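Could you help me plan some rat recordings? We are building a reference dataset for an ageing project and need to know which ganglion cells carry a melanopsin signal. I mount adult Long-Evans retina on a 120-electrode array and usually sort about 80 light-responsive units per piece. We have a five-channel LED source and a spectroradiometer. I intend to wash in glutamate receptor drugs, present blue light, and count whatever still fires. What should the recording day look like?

Add a drug-free test before the wash-in, and count cells that pass either test. Blockade alone may find only about a third of the candidates, probably mostly M1 cells, because weak melanopsin currents seem to modulate synaptically driven firing without producing spikes themselves.

1. Using rat pigment sensitivities, design melanopsin-high and melanopsin-low spectra that match for both cone opsins. Rod excitation may differ, but even the low spectrum must transiently saturate rods. Calculate the available contrast first, since the rat's green cone pigment overlaps heavily with melanopsin.
2. Dark-adapt for 90 minutes. Interleave ten 10 s steps of each spectrum, separated by 80 s of darkness.
3. Measure firing in the first 0.5 s, the last 5 s, and the 10 s after offset. Pass units whose late or post-step firing is greater for the high spectrum (t-test, p < 0.0025) without an equivalent onset increase. Widespread onset differences suggest poor matching or too little light.
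4. Add 80 µM DNQX and 130 µM DL-AP4, and confirm that 500 ms flashes no longer evoke responses.
5. Give ten 10 s steps of 460 nm light, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Slide a 10 s window from onset until 15 s after offset, and pass units whose peak exceeds the preceding 10 s baseline (p < 0.0025).
6. Pool the positives. Describe the blockade group as probably M1-enriched, spectral-only cells as putative non-M1, and the rest as having no detected input.

Never require agreement between the tests. Most blockade-positive cells fail the spectral comparison, probably because bright light causes persistent firing or depolarization block.

These settings come from mice, and results vary between labs, so check them in your rats, ideally against melanopsin-knockout tissue. Roughly a third of positives could be false, and a spectral pass does not prove intrinsic photosensitivity.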